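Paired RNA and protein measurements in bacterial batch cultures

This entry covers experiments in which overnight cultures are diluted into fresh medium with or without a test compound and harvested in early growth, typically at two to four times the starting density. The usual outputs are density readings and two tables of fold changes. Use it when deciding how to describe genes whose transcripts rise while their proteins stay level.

Labeling these genes "post-transcriptionally regulated" can mistake old protein in the control for blocked synthesis in treated cells. Transcripts turn over in minutes, but most proteins persist until growth dilutes them.

1. Divide starting density by harvest density. This gives the inherited biomass fraction, f, which is 25–50% in these experiments.
2. Assay the proteins in both overnights, even with matched media. Stationary controls can accumulate metabolites that induce the compound's own targets, while treated cultures may destroy the compound and relax. The control can therefore start higher.
3. Include genes outside the general stress response, since metabolites can induce specific pathways without a classic stationary-phase signature.
4. Predict each stable protein's ratio as [fT + (1 − f)r]/[fC + (1 − f)] to see whether inheritance suffices. Here r is the mRNA ratio, assumed constant, and T and C are treated and control inoculum levels relative to steadily growing controls.
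5. Resample after about eight exponential doublings, because inherited differences fade while regulation persists.

Meanwhile, report transcript induction without a detectable protein difference, giving the doublings and naming carryover as plausible.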